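Replacing the aromatic residues in TDP43's disordered segments is meant to test whether the protein must form droplets to splice RNA. Both activities suffer, but two of those residues support splicing separately. Changing only the phenylalanines prevents droplets and largely spares splicing.

Mutants of ATG2A are likewise meant to test whether cells need it to transfer lipids. Some also hold membranes together poorly, so their failure cannot be assigned to transfer alone. In both cases, the altered material serves two purposes.

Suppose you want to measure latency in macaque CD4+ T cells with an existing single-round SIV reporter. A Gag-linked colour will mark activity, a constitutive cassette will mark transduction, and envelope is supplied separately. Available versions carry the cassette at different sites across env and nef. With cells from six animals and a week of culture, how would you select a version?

Each version surrenders a region, and may lose whatever else depends on it. In SIV, as in HIV-1, much of env is also the tat/rev intron.

| System | Intended loss | Possible extra loss | Overstated |
|---|---|---|---|
| TDP43 | Droplets | Separate splicing support | Need for droplets |
| ATG2A | Transfer | Tethering | Need for transfer |
| Reporter | Envelope | Tat and Rev | Latency |

The remedies differ. A smaller change works for TDP43, but a size-matched intronic insertion is unproven.

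In HIV-1, a promoter cassette between the tat/rev coding exons can deplete both proteins and produce artificial latency. Findings differ among laboratories, and in SIV this is only a suspicion, so test your choice.

- Favour a cassette downstream of both second exons, even if Nef is lost.
- Transfect each candidate beside its parent and measure spliced tat/rev RNA relative to gag. Low RNA with weak responses to ordinary stimulation would suggest a defect.
- Infect at several doses and compare at matched total infection, since HIV-1's latent fraction drops as the dose climbs.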